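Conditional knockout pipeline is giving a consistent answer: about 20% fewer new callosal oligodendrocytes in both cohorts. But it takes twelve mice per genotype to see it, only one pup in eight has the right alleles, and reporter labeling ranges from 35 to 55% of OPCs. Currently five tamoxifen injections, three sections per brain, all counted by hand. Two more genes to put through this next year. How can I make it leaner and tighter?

Tackle variable recombination first, since undeleted cells dilute your effect.

1. Pilot tamoxifen by gavage, around 200 mg/kg daily for four days, at a fixed age, monitoring weight. Confirm deletion in sorted OPCs. If your driver is Rivers Pdgfra-CreERT2, consider the more efficient Kang Pdgfra-CreER for the next genes. Use it with Rosa26-YFP or count EdU-positive, CC1-positive cells, since with Tau-mGFP it can give widespread, seemingly nonspecific labeling.
2. Express new oligodendrocytes as a fraction of reporter-positive Sox10 cells, checking OPC density too.
3. Cross CreER-positive flox/flox mice to flox/flox, reporter-homozygous partners, making half the pups usable. Breed matched CreER controls in parallel, or use flox/+ partners for littermate controls if heterozygotes are normal.
4. Count six to eight sections with QuPath or Cellpose, validated against your hand counts.

Before adding sections, compare variance within and between your existing mice, since extra sections only reduce sampling noise. Cutting the overall standard deviation by a quarter would bring twelve mice down to seven or eight.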